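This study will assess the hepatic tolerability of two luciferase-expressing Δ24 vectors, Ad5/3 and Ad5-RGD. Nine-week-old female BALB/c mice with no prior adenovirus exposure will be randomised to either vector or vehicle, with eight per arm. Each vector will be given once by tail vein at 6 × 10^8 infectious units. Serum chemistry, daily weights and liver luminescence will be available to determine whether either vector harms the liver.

Every arm, including vehicle, will be bled at both 12 and 60 hours, and neither result alone will support a claim of safety. The first sample targets the short-lived rise that tracks capsid-associated Kupffer cell death, which sampling only at peak luminescence could miss. The second targets potentially severe damage linked to viral gene expression.

At each time, ALT, AST and LDH will undergo one-way ANOVA, followed by Dunnett's test against vehicle. All three are included because ALT alone may not distinguish the vectors early. Particle doses will be reported beside infectious units, and imaging will be analysed separately.

Findings will be checked against weights and clinical signs, recorded 10–30 minutes after injection and through 72 hours under preset humane endpoints. Satellite mice will provide 12-hour Kupffer cell counts by flow cytometry.

We will not presume that injury is confined to the early window, since support for that pattern is slim and results elsewhere are mixed. A vehicle-controlled pilot at 6, 12, 24, 48 and 72 hours will check our timing, and any revision will preserve an early and a late sample.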